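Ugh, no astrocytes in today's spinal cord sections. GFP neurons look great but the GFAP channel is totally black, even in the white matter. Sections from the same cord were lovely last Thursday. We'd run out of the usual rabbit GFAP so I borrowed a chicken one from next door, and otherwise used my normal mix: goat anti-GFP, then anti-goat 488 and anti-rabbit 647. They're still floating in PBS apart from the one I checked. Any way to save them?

Yes, they should be fine. Your anti-rabbit secondary doesn't recognize the chicken primary, so the GFAP antibody is almost certainly sitting on the astrocytes with nothing to detect it. You just need an anti-chicken (IgY) 647, and the lab next door probably has one.

Check the host before you borrow it, because you want donkey anti-chicken. A goat anti-chicken can be captured by the anti-goat 488 already on the tissue, putting false GFAP signal on your GFP neurons. If goat is all you can find, block first with 5% normal goat serum for an hour to occupy those free binding sites, and check that the neurons stay dark in 647.

Dilute the secondary 1:500 in your usual buffer with donkey serum and incubate for two hours at room temperature, or overnight at 4°C, rocking in the dark. Wash three times for ten minutes and mount. There's no need to strip or repeat the primaries, and the anti-rabbit had nothing to bind, so the 647 channel is still free. Try one or two sections first and look at the white matter, where GFAP should be obvious. The rest will keep for a week or so in PBS at 4°C in the dark, with 0.02% azide if you're waiting on an order.

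If the test section is still black, put Thursday's slide on the microscope to check the 647 settings. If that looks good, the borrowed primary was probably too dilute or has gone off. Reapply it overnight at the dilution your neighbors use (often around 1:1,000), followed by the anti-chicken. Failing that, restain these same sections with your usual rabbit GFAP and anti-rabbit 647 once it's back in stock.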